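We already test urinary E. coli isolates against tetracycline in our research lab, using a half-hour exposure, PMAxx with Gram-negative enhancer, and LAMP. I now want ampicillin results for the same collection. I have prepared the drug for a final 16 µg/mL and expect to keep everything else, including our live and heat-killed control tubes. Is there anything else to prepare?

PMAxx measures permeability, and antibiotics affect permeability differently. The enhancer that helps with tetracycline can wipe out a resistant strain's signal after ampicillin, although both your controls pass.

Prepare known ampicillin-resistant and susceptible strains. Process each, with and without drug, using no dye, PMAxx alone and PMAxx with enhancer. Select the version where exposed resistant cells stay near live levels and susceptible cells go negative. Expect PMAxx alone, though supporting data are sparse. Include both exposed strains in every run, and verify your calls by broth microdilution.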